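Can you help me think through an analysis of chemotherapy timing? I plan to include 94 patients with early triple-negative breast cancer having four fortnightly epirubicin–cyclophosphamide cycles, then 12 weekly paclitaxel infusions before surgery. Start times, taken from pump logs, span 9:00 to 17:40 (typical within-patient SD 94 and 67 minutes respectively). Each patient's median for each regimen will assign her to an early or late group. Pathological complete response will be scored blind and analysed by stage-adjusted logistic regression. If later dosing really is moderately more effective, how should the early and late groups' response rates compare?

The first thing I'd weigh is whether one median fairly represents a patient whose appointments move around. Your within-patient SDs are about one to one and a half hours, in a window of nearly nine. Patients near the cut-off will have infusions on both sides, which narrows the contrast. However, the medians summarise all their logged infusions, so the late group really will have been treated later on average. Erasing the effect would require the groups' actual times to be almost identical, and ordinary scatter would not reverse it. Reporting each group's mean infusion time will show how much separation you achieved.

Precision is the tighter limit. With about 47 patients per group and response rates near 50%, the 95% interval on the difference will be roughly 20 percentage points either way, so a real, moderate benefit could easily miss significance.

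If later dosing is moderately more effective, you should expect a higher pathological complete response rate in the late group, with a stage-adjusted odds ratio above one for whichever regimen carries the effect. As a rough illustration, that might be 55 to 60% against 45%. Grouping by median time is reasonable, and cycle-to-cycle variation should soften that difference without changing its expected direction.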